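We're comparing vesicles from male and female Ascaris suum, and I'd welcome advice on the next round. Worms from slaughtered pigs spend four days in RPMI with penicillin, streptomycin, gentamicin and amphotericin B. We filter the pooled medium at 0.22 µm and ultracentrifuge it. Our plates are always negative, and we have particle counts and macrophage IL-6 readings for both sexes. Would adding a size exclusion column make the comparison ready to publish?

Vesicle preparations from intestinal worms can contain mycoplasma even when every plate is negative. These bacteria lack a cell wall, often tolerate streptomycin and can squeeze through your filter. You cannot count on gentamicin to control them. They can raise particle counts and trigger IL-6 through TLR2, so uneven contamination could look like a sex difference. A column may improve purity modestly, but it won't reliably remove them. Put your effort into the cultures.

1. Test any retained medium by mycoplasma PCR. Where none remains, describe the batch's status as unknown.
2. Give new worms four quarter-hour washes followed by three hour-long washes at 37 °C. Each time, use fresh 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B.
3. Maintain both sexes in serum-free RPMI with 5 µg/mL ciprofloxacin, 100 U/mL penicillin, 100 µg/mL streptomycin and 0.625 µg/mL amphotericin B. Replace it daily, always including the ciprofloxacin.
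4. Screen every daily harvest with a dedicated mycoplasma assay and an agar plate. Discard it if either is positive.
5. Drop day four, when these worms tend to slow down and become necrotic. Confirm that the earlier days behave alike before combining them within each sex.
6. Isolate both sets identically and express yields as particles, since a substantial share will not be vesicles.
7. Assay endotoxin separately, remembering that it says nothing about mycoplasma. Multiply the stock value by its share of the well volume. For example, 8 EU/mL added at one twentieth gives 0.4 EU/mL.
8. Run vesicles alone, vesicle-depleted fractions and processed medium that never held worms.

Support for ciprofloxacin comes from a single laboratory, and whether it changes vesicles is unsettled. Parallel flasks with and without it will let you check motility, activity and mycoplasma in your own material.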